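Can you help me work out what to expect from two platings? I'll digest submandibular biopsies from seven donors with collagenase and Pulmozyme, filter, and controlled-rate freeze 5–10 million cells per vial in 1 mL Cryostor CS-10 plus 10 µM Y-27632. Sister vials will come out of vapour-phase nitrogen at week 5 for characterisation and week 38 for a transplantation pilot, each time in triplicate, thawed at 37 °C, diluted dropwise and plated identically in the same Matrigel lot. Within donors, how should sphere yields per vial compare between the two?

Your sister vials share a digest, a freezing run and a thawing method, so the main difference is 33 extra weeks in storage. Could the cells deteriorate in that time? Vapour-phase nitrogen normally holds them below about −150 °C, under the glass transition of the freezing medium, where ice growth and damaging chemistry have effectively stopped. Most losses occur during freezing and thawing, and both sets go through those once. A noticeable storage effect would need something like a tank failure or repeated warming of the rack above roughly −130 °C, and nothing you describe suggests that.

The platings are also nearly eight months apart, so reagent drift could look like a change in the cells. You have fixed the most troublesome variable by using one Matrigel lot. With properly frozen aliquots and fresh medium, any remaining shift should be small beside ordinary thawing and plating scatter.

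I would expect about the same sphere yield per vial at weeks 5 and 38, with within-donor ratios scattered around one and no consistent decline. Donors may differ considerably, partly because their vials hold different cell numbers, but each donor's week 5 yield is a reasonable planning figure for your pilot.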